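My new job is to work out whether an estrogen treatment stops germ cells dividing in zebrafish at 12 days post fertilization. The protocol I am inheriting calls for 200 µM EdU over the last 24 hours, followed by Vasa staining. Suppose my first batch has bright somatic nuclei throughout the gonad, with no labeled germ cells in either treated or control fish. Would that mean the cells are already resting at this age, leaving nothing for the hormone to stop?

I could not conclude that. At this age and dose, zebrafish germ cells can keep multiplying without taking on a detectable label, however bright the soma is. Two sets of zeros could hide a real hormone effect.

Not every lab gets the same result, so my first task is to test our protocol. I'll give about ten wild types EdU from day 10 to 11, keep vehicle-only siblings, and stain both for EdU, Vasa and phospho-histone H3 (pHH3). Counts from untreated siblings on days 10 and 12 will tell me whether the population is growing.

More EdU is tempting, but the exposure might itself stall replication. I would rather stain hormone-treated and control fish that have never seen EdU, amplify pHH3 with tyramide, and score nucleus-wide signal in Vasa-positive cells. I'll need a no-primary control and tightly matched ages, and I'll read the percentage as a relative index.

Flat counts with scarce pHH3 would send me to a stage with clear growth. If counts rise and only soma labels, I'll judge the hormone by pHH3 and counts.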